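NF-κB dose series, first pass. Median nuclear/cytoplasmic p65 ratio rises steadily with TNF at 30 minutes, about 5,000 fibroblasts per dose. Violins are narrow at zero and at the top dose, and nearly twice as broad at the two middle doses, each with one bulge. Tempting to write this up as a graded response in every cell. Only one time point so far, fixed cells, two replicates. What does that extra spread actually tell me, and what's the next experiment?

The spread says cells differ at middle doses, but doesn't establish a graded response. Overlapping responders and nonresponders can give one bulge and a rising median, and TNF is known to behave partly this way. Smoothing, particularly in R's default vioplot, can also merge two real peaks, even with 5,000 cells. Graded cells with differing sensitivity or timing would also fit.

First, plot finely binned histograms and run diptest::dip.test per dose and replicate. A small p value argues against one mode, but a large one doesn't exclude two populations. Try fitting the middle doses as mixtures of your zero and top dose distributions. A good fit favours switching, while excess intermediate cells suggest graded or delayed responses.

Next, image a fluorescent p65 reporter live, near endogenous levels, every 3 to 5 minutes from baseline to two hours. Score responding fraction, amplitude and delay. Failing that, fix at 0, 15, 30, 45, 60 and 90 minutes, in three replicates. For now, write that median translocation rises with dose.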